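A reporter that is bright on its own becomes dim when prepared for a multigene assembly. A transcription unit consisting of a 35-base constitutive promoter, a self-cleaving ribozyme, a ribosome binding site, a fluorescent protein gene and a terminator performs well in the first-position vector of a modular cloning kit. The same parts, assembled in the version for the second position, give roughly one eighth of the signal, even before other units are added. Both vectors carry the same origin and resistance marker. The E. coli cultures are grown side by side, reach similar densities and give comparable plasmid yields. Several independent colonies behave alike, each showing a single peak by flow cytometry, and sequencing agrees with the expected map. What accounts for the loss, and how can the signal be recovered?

The likeliest cause is the sequence immediately upstream of the promoter. A 35-base promoter contains little beyond the -35 and -10 boxes, but RNA polymerase also contacts DNA out to about -60. That region is supplied by the fusion site and vector, so it changes with position, and the four-base fusion site alone can alter activity tenfold or more. The ribozyme standardizes the 5' end of the transcript but cannot insulate initiation. Similar plasmid yields, uniform colonies and correct sequence argue against copy number or mutation.

To recover the signal, make the upstream context part of the promoter. Copy the 50 to 60 bases that precede it in the bright construct, including the old junction, and insert them between the second-position fusion site and the promoter. Remove any assembly enzyme sites, and check that the copied stretch contains no promoter of its own. Aligning the two maps first will show exactly what differs. Measure this construct alongside both originals and nonfluorescent cells. Restored brightness confirms a local upstream effect.

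If it stays dim, consider transcription from the backbone. Read-through may inflate the first-position signal, or antisense transcription may suppress the second. A promoterless version in the first vector tests the former, since it would remain fluorescent. Strong terminators flanking the unit, with the downstream one effective in the reverse direction, address both, although blocking read-through will lower the bright construct to its true level.

For routine use, give each promoter its own tested upstream spacer that travels with it, using different spacers for different units to avoid recombination. Spacers designed to be neutral can themselves change expression, so find one by screening. Insert 36 random bases between fusion site and promoter in the dim construct by inverse PCR, using two 5'-phosphorylated primers each extended by 18 degenerate bases, then digest with DpnI and blunt ligate. Measure about two 96-well plates of clones by flow cytometry, pick those matching the original's geometric mean, then retest, sequence and check them behind another junction. If none match, change the promoter or ribosome binding site. A stronger promoter or keeping the reporter in first position is a quicker workaround, but leaves the context dependence in place, and a different promoter may favour different junctions.

Measure again in the final multigene plasmid, where the neighbouring unit replaces the vector sequence upstream and can still have an effect despite the spacer.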